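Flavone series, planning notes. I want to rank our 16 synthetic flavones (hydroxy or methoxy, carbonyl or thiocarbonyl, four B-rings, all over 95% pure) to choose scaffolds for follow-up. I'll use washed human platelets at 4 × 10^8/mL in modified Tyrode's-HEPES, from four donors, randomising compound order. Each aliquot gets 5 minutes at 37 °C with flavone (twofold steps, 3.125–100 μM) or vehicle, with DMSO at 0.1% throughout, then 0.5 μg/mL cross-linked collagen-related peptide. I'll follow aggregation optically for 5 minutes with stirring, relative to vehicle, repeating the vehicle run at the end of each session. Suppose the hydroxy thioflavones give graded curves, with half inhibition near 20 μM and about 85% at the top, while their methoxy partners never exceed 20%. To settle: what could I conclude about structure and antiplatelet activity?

I first wonder whether the platelets could soak up the greasier methoxy compounds. At roughly 8 fL each, they occupy 0.3% of the suspension and supply perhaps 0.1–0.2 mg/mL of lipid. Membrane partition coefficients of 1,000–10,000 would remove roughly 10–65% of free compound. That could shift a curve up to threefold, but the gap exceeds fivefold, since 100 μM methoxy compound does much less than 20 μM of its partner. Small neutral flavones should also enter cells within seconds to a minute, comfortably inside the preincubation.

Could solubility run out? At roughly 30 μg/mL, the top dose may exceed it for some compounds. However, to hide equal potency, every methoxy partner would have to stop dissolving at around 5–10 μM while the hydroxy compounds kept working far above that. Methylation adds lipophilicity but also removes hydrogen bonds that stabilise crystals, so such a uniform split seems unlikely. I would glance at the top doses in buffer for cloudiness.

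Platelets also fade over a few hours, but randomised order and the closing vehicle run cover that.

I would conclude that, in these thioflavones, free hydroxyl groups strongly favour inhibition of collagen-related peptide-induced aggregation, and methylation largely removes it. I would advance the hydroxy thioflavones, reporting half inhibition near 20 μM and their partners as not reaching it by a nominal 100 μM. Any benefit of sulfur or a particular B-ring must come from those matched comparisons, while the molecular target and potency in plasma remain follow-up questions.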